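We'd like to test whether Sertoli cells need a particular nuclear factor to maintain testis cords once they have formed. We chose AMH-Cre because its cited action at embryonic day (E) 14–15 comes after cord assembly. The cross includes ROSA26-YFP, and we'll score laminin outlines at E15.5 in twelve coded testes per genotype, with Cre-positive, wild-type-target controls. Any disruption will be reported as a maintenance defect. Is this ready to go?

Subjective scoring is what reviewers usually query, and coding the testes deals with it. My hesitation is that you are using a reported date to guarantee that nothing happens beforehand. Such dates support the opposite kind of statement, that the event has happened by then. They are limited by the ages examined and the sensitivity of the assay, and leftover gene product can delay detection further.

In your design, the supposedly untouched period includes cord assembly, at roughly E11.5–12.5, and the remodeling that follows. If the factor declines during that time, cords that were never properly built could be reported as cords that fell apart.

AMH-Cre can have activated the reporter in essentially all Sertoli cells by E12.5, so excision can overlap with assembly. The target protein can disappear about a day later. That delay might preserve your interpretation, but it depends on the allele and the protein's stability. Labs also have mixed results with the early timing, so check it before the main experiment.

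Collect mutants and controls at E11.5, E12.5 and E13.5, adding E14.5 if protein persists. Sex the E11.5 embryos by PCR, and don't presume that they are unlabeled. Stain for YFP, your factor, laminin and an independent Sertoli marker. Call the phenotype a maintenance defect only if mutant cords first form normally while the factor is still at control levels.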